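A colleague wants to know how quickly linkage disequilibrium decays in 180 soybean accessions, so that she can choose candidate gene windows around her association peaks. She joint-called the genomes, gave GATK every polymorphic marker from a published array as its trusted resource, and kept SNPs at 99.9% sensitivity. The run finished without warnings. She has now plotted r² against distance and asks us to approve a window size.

The array markers went into recalibration without anyone checking how they were called in these reads. Real polymorphisms can be poorly mapped or strand-biased. Such sites train the model to tolerate artifacts, and retaining 99.9% of them drags the cutoff down. The false SNPs admitted weaken r², so her windows could be too narrow. She should extract the marker records from her raw calls and discard those with QD < 2, FS > 60, MQ < 40 or SOR > 3. She should then recalibrate the raw callset with the remainder as training and truth, and redraw the curve before choosing windows.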